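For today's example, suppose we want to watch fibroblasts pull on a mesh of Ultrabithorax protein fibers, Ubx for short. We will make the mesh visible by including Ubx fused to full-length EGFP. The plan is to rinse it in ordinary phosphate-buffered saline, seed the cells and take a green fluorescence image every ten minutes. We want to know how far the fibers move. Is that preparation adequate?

Notice the words "full-length EGFP." This protein has all eleven strands and fluoresces without any added peptide.

Why does that matter? You may remember a similar-looking material, Ubx carrying the sensor LOO8, which is missing strand 8. To use that sensor, you remove a priming peptide with acid and later supply a fresh one. If you strip and wash those fibers at 0.3–0.5 M NaCl, you get no significant fluorescence back, conceivably because the unoccupied sensor catches on the scaffold. There you need 1.0–1.25 M in the strip and washes, and you judge recovery against fibers given no peptide.

Our mesh has no pocket to empty and nothing to reload. An acid strip and concentrated salt washes would add handling without helping us see it. Our concerns are the everyday ones of live imaging, which means keeping the cells healthy, limiting bleaching and correcting stage drift. A cell-free mesh will show how much movement occurs without pulling. So rinse in ordinary saline, seed your fibroblasts and track the fibers as planned.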